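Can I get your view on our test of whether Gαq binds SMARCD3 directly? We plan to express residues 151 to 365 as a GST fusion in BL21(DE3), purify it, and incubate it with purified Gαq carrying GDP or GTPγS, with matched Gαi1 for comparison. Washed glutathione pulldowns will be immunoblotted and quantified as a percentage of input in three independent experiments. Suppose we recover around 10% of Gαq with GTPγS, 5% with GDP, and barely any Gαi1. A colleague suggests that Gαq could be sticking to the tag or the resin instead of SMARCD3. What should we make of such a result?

A pulldown counts everything left on the washed beads, so binding to GST or resin is possible in principle. To explain this result, however, it would have to retain a tenth of the Gαq, spare the closely related Gαi1, and double with GTPγS. General stickiness fits that pattern poorly. Gαq is less stable than Gαi1 and could aggregate selectively, but GTPγS usually stabilises Gα subunits, so aggregation should, if anything, favour recovery of the GDP form. The observed preference runs the other way.

Some background could still contribute, and Gαi1 cannot measure the background of a different protein. Equally loaded GST-only beads, tested with both Gαq preparations, would supply that number. As a rough illustration, 1% background would change the preference from twofold to 2.25-fold and leave the interpretation intact. About 5% would erase the evidence for GDP-state binding, and the control would have to approach 10% with GTPγS to erase the interaction altogether. That is unlikely for soluble protein after proper washing.

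Nucleotide loading bears more on the size of the preference. Gαq releases GDP very slowly without a receptor or Ric-8A, so the GTPγS sample may be only partly activated. This would shrink a real difference, and a trypsin-protection assay can check it. Washing also removes complexes according to their dissociation rates, so twofold recovery should not be translated into twofold affinity.

The likeliest reading is that Gαq binds SMARCD3 residues 151 to 365 directly, selectively over Gαi1, with a modest preference for the active state. The GST-only lanes belong in the experiment to document background, but they are unlikely to overturn that conclusion. Whether full-length SMARCD3 binds Gαq in cells remains a separate question.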